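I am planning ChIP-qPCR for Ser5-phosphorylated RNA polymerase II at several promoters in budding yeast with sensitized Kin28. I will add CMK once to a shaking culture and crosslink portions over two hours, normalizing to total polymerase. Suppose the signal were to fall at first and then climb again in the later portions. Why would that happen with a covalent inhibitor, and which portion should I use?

CMK inhibition fades in liquid despite the covalent bond. Phosphorylation is down by 15 minutes and at least partly restored by 60–90, so late crosslinking understates Kin28's contribution. Nobody has tested why. Cells might make fresh kinase as free drug runs out, or they might adapt to drug that remains active.

This behavior is not uniform across labs, so blot your strain and its parent at 0, 15, 60 and 90 minutes. That will reveal any rebound, though not its source. Use 20 µM CMK and base your ChIP comparison on the 15-minute portion.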